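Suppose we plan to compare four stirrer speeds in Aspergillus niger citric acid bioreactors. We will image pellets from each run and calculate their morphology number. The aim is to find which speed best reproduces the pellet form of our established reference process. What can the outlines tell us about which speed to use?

Each outline supplies area A, maximum diameter D, solidity S and aspect ratio R. Morphology number is (2√A / (√π × D)) × (S/R). Doubling every length changes neither factor, and proportional falls in S and R preserve their ratio. Different pellets can therefore score identically.

Such offsetting hides partial recovery in an inducible A. niger mutant in flasks, which is a reason to check stirred cultures. Compare A, D, S and R individually with the reference, view the images before penalising lower S, and choose the speed that matches best.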